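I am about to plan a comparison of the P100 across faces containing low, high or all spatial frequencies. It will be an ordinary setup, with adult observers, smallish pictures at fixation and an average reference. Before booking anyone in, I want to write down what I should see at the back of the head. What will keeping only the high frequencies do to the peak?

I should be ready for it to point downward at O1, O2 and Oz, where picking a maximum would mislead me. Labs get different results, though, and I can't even predict whether the high-pass P100 will lead or lag, or be bigger or smaller.

So I need to see each condition's polarity for myself, since one combined trace could bury a reversal. I'll measure everything at PO7 and PO8, make sure each peak there is positive, and fit one window around them all, letting it run past 140 ms if they require it.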